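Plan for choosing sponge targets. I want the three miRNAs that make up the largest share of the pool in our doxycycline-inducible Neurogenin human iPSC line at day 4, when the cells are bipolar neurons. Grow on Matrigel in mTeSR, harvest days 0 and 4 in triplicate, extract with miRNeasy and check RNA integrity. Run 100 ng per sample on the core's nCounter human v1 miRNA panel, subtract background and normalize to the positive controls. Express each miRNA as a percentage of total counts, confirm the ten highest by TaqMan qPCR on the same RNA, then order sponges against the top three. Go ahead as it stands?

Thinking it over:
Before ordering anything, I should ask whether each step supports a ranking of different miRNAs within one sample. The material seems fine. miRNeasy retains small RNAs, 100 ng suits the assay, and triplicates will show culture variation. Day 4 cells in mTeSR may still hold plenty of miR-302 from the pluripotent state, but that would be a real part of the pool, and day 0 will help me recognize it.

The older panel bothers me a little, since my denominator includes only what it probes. Even a listed probe might fail, and would anything in my plan tell me? Confirming the ten highest can expose false positives, but an abundant miRNA reading at background would never be tested. Some of my qPCR targets must therefore come from what neurons ought to contain, starting with miR-124.

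Reasoning can't tell me which probes actually fail. That part was found experimentally in Neurogenin-induced cells, where miR-124 can go undetected although qPCR puts it at well over half the day 4 pool. The evidence is thin and the cause unknown, but I could easily miss first place and inflate every other share severalfold.

So I won't proceed as written. I'll run miR-124 TaqMan on every sample, together with two anchor miRNAs that are well above background on both platforms. If the panel has missed it, I'll multiply each anchor's counts by the qPCR ratio of miR-124 to that anchor and insert the average, labelled as a qPCR-derived estimate. Then I'll recalculate all the shares and choose the three sponges.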